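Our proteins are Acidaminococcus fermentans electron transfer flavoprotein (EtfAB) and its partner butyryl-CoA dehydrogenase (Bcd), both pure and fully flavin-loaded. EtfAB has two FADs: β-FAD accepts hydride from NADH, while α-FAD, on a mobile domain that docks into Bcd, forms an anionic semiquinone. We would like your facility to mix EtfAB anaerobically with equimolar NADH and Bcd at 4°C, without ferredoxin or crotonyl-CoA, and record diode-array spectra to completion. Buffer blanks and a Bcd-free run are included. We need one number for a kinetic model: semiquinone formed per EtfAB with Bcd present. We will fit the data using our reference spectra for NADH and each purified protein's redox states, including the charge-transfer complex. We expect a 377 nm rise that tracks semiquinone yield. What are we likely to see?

Absorbance at 377 nm sums every flavin state plus the tail of NADH. Anionic semiquinone raises it, while NADH oxidation and hydroquinone formation lower it. A full-spectrum fit can separate these, provided your references describe the species actually present.

Equimolar NADH supplies two electrons per EtfAB. Without ferredoxin, they can still redistribute among flavins, including between EtfAB molecules, so I expect a clear semiquinone rise in the Bcd-free run. Adding Bcd provides another acceptor, and without crotonyl-CoA the electrons stay on the flavins. Docking may also shift the α-FAD potentials towards hydroquinone. Either effect would truly lower the yield, and your fit should handle that.

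The harder question is whether a semiquinone could be present without its usual spectrum. Your references come from separate proteins, yet α-FAD sits on the very domain that docks into Bcd. That changes its surroundings and could weaken or shift its 377 nm band. It could also favour protonation to the neutral radical, which absorbs much less there and more around 550 to 650 nm, overlapping the charge-transfer band. The fit could then assign real radical to other states and still look acceptable. Neither buffer blanks nor the Bcd-free run tests the docked spectrum.

You are therefore likely to see a smaller 377 nm rise with Bcd, possibly little or none, and that alone would not establish that less semiquinone had formed. Your number needs a measurement independent of extinction coefficients.

I would record the spectra as planned, but freeze matched anaerobic endpoint samples, with and without Bcd, for quantitative EPR against a spin standard. Use spins per EtfAB in your model, treating that as total semiquinone and an upper limit for α-FAD, since Bcd's flavin may contribute.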